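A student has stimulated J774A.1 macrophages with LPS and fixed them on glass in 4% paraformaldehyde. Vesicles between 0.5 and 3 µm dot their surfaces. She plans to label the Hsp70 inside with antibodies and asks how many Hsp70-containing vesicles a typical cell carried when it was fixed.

A vesicle appears in her tally only if antibodies enter it and it stays attached. Entry requires detergent, yet attachment can fail at 0.01% SDS plus 0.004% Triton X-100, far below customary strengths.

It follows that she should go about sevenfold lower, using 0.0015% SDS plus 0.0006% Triton in PBS. She should incubate for 8 minutes at room temperature, wash gently once, and stain detergent-free.

Perhaps half will still vanish, so her tally underestimates the original number. That fraction is loosely established, and she should check it by counting in transmitted light beforehand and afterward.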